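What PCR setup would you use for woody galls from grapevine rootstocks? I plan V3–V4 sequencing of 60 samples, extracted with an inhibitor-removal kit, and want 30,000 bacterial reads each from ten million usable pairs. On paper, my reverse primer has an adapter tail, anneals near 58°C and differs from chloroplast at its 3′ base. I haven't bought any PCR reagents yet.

Best answer. People usually fret about polyphenols, but your kit is meant for those. Notice instead that you are using a pairing error as a tool. Anything in the tube that polices such errors is likely to take your tool away.

Here that would be a proofreading polymerase, which can snip off the last base and restore chloroplast amplification, leaving you far short of your depth. Labs' findings are mixed, and one gall result goes against this for unknown reasons, so you will need to check.

That one mismatch can nearly clear chloroplast with no blocker. To keep it, buy non-proofreading Taq, or order a phosphorothioate bond between the last two bases for use with Q5, KAPA HiFi or Phusion. Pilot a few galls against 341F/785R. Only if chloroplast all but vanishes should you provisionally assume 30–90% bacteria, with mostly mitochondria left over. Taking 30% and a 1.5-fold pooling margin, your run then holds about 66 samples.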